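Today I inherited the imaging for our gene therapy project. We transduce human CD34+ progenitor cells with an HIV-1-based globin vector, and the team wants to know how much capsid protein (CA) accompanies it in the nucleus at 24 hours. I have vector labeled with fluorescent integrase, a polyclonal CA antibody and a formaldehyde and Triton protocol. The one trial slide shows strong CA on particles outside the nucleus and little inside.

I can't read that slide as CA loss yet. Nuclear capsids get covered in CPSF6, and a polyclonal antibody won't get around that. The strong particles outside tell me nothing about access inside.

What will uncover it here? HeLa-derived cells respond to either PF74, which competes CPSF6 off, or methanol. SupT1 and activated primary CD4+ T cells need both, for reasons nobody knows. Macrophages can stain without PF74 and still hide some CA. None of that establishes what progenitors need, so I'll run four conditions: neither, drug, methanol and both.

For the combined condition, I'll add 15 µM PF74 to live cells at hour 22 and leave them at 37°C until hour 24, with DMSO in parallel. The drug stays in while they stick to coated coverslips. Next come 15 minutes in 4% formaldehyde, a wash and 10 minutes in ice-cold methanol. I won't count on Triton as a substitute. Then I'll wash with PBS, block and apply the antibody.

I need to see the integrase label survive extraction, CPSF6 leave the nuclear spots and extranuclear CA hold steady under PF74. Even with CPSF6 gone, CA could remain inaccessible, so the CA signal itself must guide my choice. I'll also count marker spots per nucleus against DMSO, since there's no agreement on whether PF74 makes them vanish.

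I'll draw 3D masks on integrase to keep the CA-negative complexes, then divide each mean CA value by the average for glass-bound particles on the matching DMSO slide. I expect roughly 0.5 at the envelope, because only half a virion's CA builds the capsid. Nuclear values above 1 could be clusters, so I won't claim CA per capsid.

PF74 can also crack capsids open, expose their DNA and send complexes out of speckles. I'll work down to the shortest effective pulse and reserve PF74-free coverslips for position, DNA exposure, native CPSF6 binding and higher-resolution imaging of integrity.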